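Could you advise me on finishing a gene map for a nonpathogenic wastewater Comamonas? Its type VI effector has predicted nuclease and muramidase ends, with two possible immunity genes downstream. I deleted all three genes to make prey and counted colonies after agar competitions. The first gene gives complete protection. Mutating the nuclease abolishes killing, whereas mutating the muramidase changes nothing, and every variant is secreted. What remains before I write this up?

Repeat the mapping in another species before dismissing the muramidase or the second gene. Your controls all use Comamonas prey, which may survive a delivered, active muramidase even without immunity. Nobody knows how common this is, but you can check your case.

Try laboratory E. coli. Express each domain there, adding a periplasmic signal peptide to the muramidase, and compare with the secretion domain alone to establish susceptibility.

Next, remove background killing, since E. coli lacks immunity to your other effectors. Identify them from wild-type and secretion-deficient secretomes, then delete them along with yours, leaving immunity and structural genes. Require continued Hcp secretion and no killing beyond a secretion-deficient mutant. If deletions impair secretion, inactivate the effectors catalytically.

Introduce an empty vector, the full effector, or either truncation retaining the secretion domain, and verify secretion and full-effector killing. Challenge both species carrying neither, either, or both candidates, initially at four attackers per prey for four hours. Compare log counts within each species.

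If the muramidase truncation kills E. coli and only the second gene protects, you have the missing pair. If it kills neither species, try other prey or conditions.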